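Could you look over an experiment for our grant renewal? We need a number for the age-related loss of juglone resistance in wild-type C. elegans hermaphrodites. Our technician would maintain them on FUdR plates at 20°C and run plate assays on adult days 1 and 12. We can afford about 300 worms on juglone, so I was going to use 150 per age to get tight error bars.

Spend those 300 worms on five ages: days 1, 3, 5, 8 and 12, each with three biological replicates of 20. In worms maintained like yours, acute juglone resistance starts below the day 12 level, climbs to a maximum around day 3, and then declines. Extra worms at your two ages would only sharpen an apparent improvement with age.

Have your technician stagger synchronized cohorts, using 25 µM FUdR from adulthood, and test them together on fresh 240 µM juglone. Score hourly and analyze by repeated measures ANOVA.

Cross-check the ranking with siblings at 37°C, scored hourly for 8 hours and analyzed likewise, and on 2 mM paraquat with 25 µM FUdR, scored daily for a log-rank test. Include FUdR-free day 1 and day 2 groups for juglone and heat, reporting them separately if the order changes.

Not every lab gets the same pattern, so read the peak from your own series. Expect roughly day 3, and put the drop from that peak to day 12 in the renewal.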